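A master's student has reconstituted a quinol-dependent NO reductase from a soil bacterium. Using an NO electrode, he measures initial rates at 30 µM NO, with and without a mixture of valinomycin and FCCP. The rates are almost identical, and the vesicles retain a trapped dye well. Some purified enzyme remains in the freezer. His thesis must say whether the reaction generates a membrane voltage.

**1. He should first test each ionophore on the remaining enzyme in detergent. How, and why?**

He measures rates with valinomycin, FCCP, both and solvent, keeping his working doses and donor, and calculates f = treated rate / solvent rate. Without a sealed membrane, any slowing is direct inhibition. Valinomycin can inhibit enough to cancel the stimulation from uncoupling, even in tight vesicles. How widely this occurs is uncertain, so his enzyme needs its own test.

**2. How should he repeat the vesicle measurement?**

He uses fresh samples, with either solvent or a lone protonophore whose f is near 1. He follows both to NO exhaustion and divides the uncoupled slope by the coupled slope at one concentration, around 5–10 µM. At 30 µM, substrate inhibition may selectively depress the uncoupled rate.

**3. What can he then claim?**

A reproducible ratio near 2 supports voltage generation, provided a second donor agrees and a non-electrogenic reductase shows no stimulation. A ratio near 1 fits electroneutrality, but excluding hidden charge transfer requires a direct potential measurement.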